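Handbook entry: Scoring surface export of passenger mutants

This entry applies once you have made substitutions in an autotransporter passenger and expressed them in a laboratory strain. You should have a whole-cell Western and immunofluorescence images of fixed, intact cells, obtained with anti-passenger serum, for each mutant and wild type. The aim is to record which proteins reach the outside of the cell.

1. Compare variants within one strain, because background can affect staining. Accept staining of intact cells as export.
2. Log unstained, Western-positive mutants as "not detected by this antibody". One substitution can erase even polyclonal staining of an exported, functional passenger, probably by burying epitopes that denaturation exposes. The frequency is unknown, so test every case.
3. Expose unfixed cells (10^9/mL) to proteinase K (initially 20 µg/mL, 37°C) until wild-type passenger is gone. A protease-sensitive periplasmic control must survive, showing that digestion stayed outside. Stop and blot beside untreated cells. Band loss demonstrates exposure without relying on folded epitopes.
4. Insert triple FLAG away from the mutation, confirm unchanged expression, and co-stain with tagged wild-type, untagged and export-defective controls. The tag supplies an independent epitope.
5. For normally shed passengers, blot filtered, precipitated supernatant. Correctly cleaved protein without lysis supports export.
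6. Score export on one positive test, preferably two. Score a defect only when an expressed protein shows no exposure or release and is digested after permeabilization, since some folds resist protease. Leave conflicts unresolved.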